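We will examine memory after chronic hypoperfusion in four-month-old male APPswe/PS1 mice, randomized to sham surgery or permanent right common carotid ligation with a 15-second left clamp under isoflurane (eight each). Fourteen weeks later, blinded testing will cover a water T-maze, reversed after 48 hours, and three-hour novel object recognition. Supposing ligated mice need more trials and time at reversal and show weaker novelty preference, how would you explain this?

The best explanation is that chronic hypoperfusion worsened cognitive flexibility and recognition memory in these amyloid-prone mice. Randomization, sham surgery and blinded testing support attributing the difference to the vascular procedure.

Permanent ligation modestly reduces flow to the right hemisphere, which can impair white matter and cortical and hippocampal circuits over fourteen weeks. The 15-second clamp is too brief to cause much injury itself. Reversal requires abandoning a learned response and depends on frontostriatal and hippocampal function, while three-hour object recognition draws on perirhinal cortex and hippocampus.

Carotid ligation can also injure the retina, but the left eye retains its supply, and choosing a maze arm or exploring objects with the whiskers needs little visual acuity. Slower swimming could lengthen times, but would not readily explain needing more trials. Neither is a likely explanation for deficits in both tasks.

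Reduced amyloid clearance may contribute, although showing that amyloid is involved would require measuring it and including ligated and sham wild-type mice.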